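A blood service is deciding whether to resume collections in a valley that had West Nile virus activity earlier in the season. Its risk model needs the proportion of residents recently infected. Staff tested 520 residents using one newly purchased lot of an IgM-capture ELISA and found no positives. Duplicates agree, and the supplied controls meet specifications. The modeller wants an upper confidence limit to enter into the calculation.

The tempting 95% limit is 3/520, or about 0.6%. To see what that assumes, follow how a well acquires colour.

Capture antibody holds the resident's IgM. Specific IgM holds antigen, antigen holds biotinylated detection antibody, and biotin holds streptavidin-enzyme. Breaking any link removes the signal. Ignoring false positives, it follows that:

Apparent prevalence = true prevalence × sensitivity.

The upper limit is therefore roughly 3/(520 × sensitivity). As sensitivity approaches zero, the data cease to constrain prevalence, however closely duplicates agree.

Now consider a control made of biotinylated IgM. It connects capture antibody straight to streptavidin, so it can pass at zero sensitivity. Only material needing every link can validate the negatives. How many kits use such surrogates is unknown, which leads to this procedure.

1. Establish the controls' composition, or run them with and without antigen and detection antibody. Persistent colour reveals a bypass.
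2. Screen the lot with 8 to 10 known negative, weak and strong sera, ideally beside a working lot. Twofold dilution endpoints expose smaller losses. Estimating sensitivity for the formula takes a larger panel.
3. Retest the residents with independently confirmed West Nile IgM-positive and negative sera in every run. This step matters most. Choose a reliably weak positive, and reject any run that misses it.
4. Chart its optical density and cutoff ratio by run and lot, with limits at the mean ± 3 standard deviations of good runs.
5. If it fails, exchange reagents singly with a working lot, solely to locate the fault. Notify the manufacturer, retest by a validated assay or reference laboratory, and revalidate changed components.

Give the modeller no figure until the negatives are verified. Even then, sampling before IgM appears and cross-reaction with related viruses need separate consideration.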